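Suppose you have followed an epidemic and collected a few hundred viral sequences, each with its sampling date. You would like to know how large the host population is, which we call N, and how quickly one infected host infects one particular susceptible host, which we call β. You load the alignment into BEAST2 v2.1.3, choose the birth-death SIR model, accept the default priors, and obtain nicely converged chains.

Now, chains can agree on a wrong answer. With these settings, be prepared for an N around five times the truth and a β around a tenth of it. Fixing the topology won't rescue you. Early growth reflects their product, so one error partly hides the other, though we don't know why they lean this way.

What you should do is get a second estimate through approximate Bayesian computation. Build a dated tree from your sequences. Propose parameters, simulate about ten trees, and prune them to your sample size. Ladderize all the trees and scale each by its mean branch length. Then score resemblance with a normalized tree-shape kernel, which compares branching patterns and branch lengths together. Average the scores, and let a chain favor higher averages over roughly 10,000 steps.

Expect better values for N and β, but poorer ones for removal and sampling, so take those two from BEAST2.

The support here comes mostly from idealized simulations, and groups disagree. Simulate alignments like your own, and see which pipeline returns what you put in.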